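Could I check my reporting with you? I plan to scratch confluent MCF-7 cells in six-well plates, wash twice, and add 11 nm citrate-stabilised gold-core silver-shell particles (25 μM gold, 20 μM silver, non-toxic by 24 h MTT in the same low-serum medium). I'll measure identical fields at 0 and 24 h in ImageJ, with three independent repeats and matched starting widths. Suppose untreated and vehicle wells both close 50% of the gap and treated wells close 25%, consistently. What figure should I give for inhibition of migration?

I'd report 50% inhibition relative to vehicle. The treated cells close 25% of the gap against 50% in the controls, so the calculation is (50 − 25)/50. The absolute difference is 25 percentage points.

The thing I'd ask myself is whether fewer cells, through death or slower division, could explain the slower closure. But that would have to account for half of the control closure. MCF-7 cells take a day or more to double even in full serum, and low serum slows them further, so division should contribute only modestly over 24 hours. Your MTT in the same medium over the same period also argues against a sizeable loss of cells or growth. Reduced migration is the sensible reading, and the matching untreated and vehicle wells show that the vehicle isn't responsible.

I'd calculate inhibition within each independent repeat and give the mean and SD of those three values. Then write, "The particles inhibited MCF-7 migration by 50% in a 24 h scratch assay (25% gap closure versus 50% with vehicle)."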